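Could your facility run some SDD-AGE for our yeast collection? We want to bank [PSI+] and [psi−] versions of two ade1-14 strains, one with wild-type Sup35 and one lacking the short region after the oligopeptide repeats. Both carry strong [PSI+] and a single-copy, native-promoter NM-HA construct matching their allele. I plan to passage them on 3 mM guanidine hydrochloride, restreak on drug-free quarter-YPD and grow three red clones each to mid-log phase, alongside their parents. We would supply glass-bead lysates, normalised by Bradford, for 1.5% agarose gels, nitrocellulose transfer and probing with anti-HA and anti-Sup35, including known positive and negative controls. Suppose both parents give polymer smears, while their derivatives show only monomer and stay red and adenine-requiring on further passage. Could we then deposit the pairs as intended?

The main way these results could mislead is if the deletion made a surviving prion hard to see. Removing sequence beside the repeats might alter polymer size, fragmentation or resistance to SDS, so a wild-type positive control alone would not show that mutant polymers are detectable. However, you are comparing each derivative with its own parent, and a smear from the mutant parent shows that those polymers survive lysis, enter the gel and transfer. Monomer in the derivative lanes also argues against an empty lane or failed blot.

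The tagged construct raises a related concern, since NM-HA could behave differently from full-length Sup35, and the deletion could remove an antibody epitope. Here the construct matches the resident allele, which avoids a sequence barrier, and single-copy expression from the native promoter makes fresh prion induction unlikely. The HA antibody provides detection independent of the deleted region, while colour and adenine requirement report on the function of full-length Sup35.

Guanidine inhibits Hsp104 reversibly, so a few remaining seeds could escape the blot and later recover. Restreaking without the drug, growing individual clones and passaging them further gives those seeds many generations to reappear. A weak variant should usually betray itself through pink colour, some growth without adenine or polymers. Guanidine can also induce petites, but these generally develop poor pigment, so choosing properly red colonies works against them.

Finally, the treatment would probably remove [PIN+] if the parents carry it. That would matter to someone comparing rates of new prion formation, but established [PSI+] does not need it, and you are claiming only the [PSI+] status of each stock.

Given the results you describe, I would go ahead and deposit the pairs as planned. I am confident that the risk of mislabelling is low, because the biochemical and phenotypic readouts would agree after drug withdrawal, with each allele judged against its own parent.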